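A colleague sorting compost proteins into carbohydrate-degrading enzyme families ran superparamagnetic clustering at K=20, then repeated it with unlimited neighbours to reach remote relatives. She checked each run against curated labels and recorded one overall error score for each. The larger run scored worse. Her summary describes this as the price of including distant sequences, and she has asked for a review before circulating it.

One score per run cannot show whose labels went wrong. Previously clustered enzymes also received extra links and may contribute most of the increase, with distant additions largely correct. This is not established for every dataset, so she should tally errors for shared, gained and lost sequences before assigning blame.

If the shared set deteriorated, she should restart at K=2, freeze the clusters that melt undivided, and recluster only their central representatives with the unplaced sequences. Repeating this at 6, 20, 64 and unlimited neighbours extends coverage while preserving earlier assignments, right or wrong.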